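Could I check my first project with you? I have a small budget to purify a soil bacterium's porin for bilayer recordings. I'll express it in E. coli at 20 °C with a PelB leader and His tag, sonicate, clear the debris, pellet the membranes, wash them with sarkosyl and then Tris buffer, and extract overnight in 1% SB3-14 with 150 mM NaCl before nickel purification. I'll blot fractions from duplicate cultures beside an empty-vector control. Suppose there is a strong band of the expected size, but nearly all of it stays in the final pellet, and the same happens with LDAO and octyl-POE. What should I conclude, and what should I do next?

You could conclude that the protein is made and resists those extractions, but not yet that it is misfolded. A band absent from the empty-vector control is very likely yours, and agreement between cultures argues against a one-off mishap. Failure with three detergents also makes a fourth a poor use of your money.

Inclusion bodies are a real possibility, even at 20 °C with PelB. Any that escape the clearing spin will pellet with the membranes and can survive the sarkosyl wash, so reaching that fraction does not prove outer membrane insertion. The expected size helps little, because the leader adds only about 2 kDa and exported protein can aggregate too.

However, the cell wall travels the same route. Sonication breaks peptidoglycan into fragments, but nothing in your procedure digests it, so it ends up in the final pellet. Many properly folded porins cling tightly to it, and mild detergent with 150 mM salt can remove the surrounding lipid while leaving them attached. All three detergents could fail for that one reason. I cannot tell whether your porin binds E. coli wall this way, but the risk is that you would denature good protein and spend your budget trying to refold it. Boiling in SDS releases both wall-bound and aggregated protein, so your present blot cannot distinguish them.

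Before working further on that pellet, ask what else all three failures had in common. Each extraction came after sarkosyl, so none tested whether the porin was extractable beforehand. That makes the wash worth checking, although logic alone would not show it to be harmful. It has been observed experimentally that sarkosyl can leave a recombinant porin insoluble in detergents that extract it from untreated membranes. The evidence is thin and the mechanism unknown, and many porins tolerate the wash.

Next, split a small batch of fresh total membranes, and give only one half the sarkosyl wash. Extract both overnight at 4 °C in your 1% SB3-14, spin at 100,000 × g for an hour, and blot equivalent amounts of every supernatant and pellet, including the wash. If the untreated half releases the porin, drop sarkosyl, purify on nickel and judge folding from unheated and boiled samples. If both fail, test wall binding with lysozyme before spending anything on refolding.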